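A stronger band on a blot can persuade you that bacteria inject more protein into one cell line than another. The assay digests external protein and detects what remains. But engulfed bacteria also shelter protein, so greater uptake possibly explains the difference. Whenever two sources feed one readout, their shares can vary between samples.

Keep that in mind as we plan an analysis.

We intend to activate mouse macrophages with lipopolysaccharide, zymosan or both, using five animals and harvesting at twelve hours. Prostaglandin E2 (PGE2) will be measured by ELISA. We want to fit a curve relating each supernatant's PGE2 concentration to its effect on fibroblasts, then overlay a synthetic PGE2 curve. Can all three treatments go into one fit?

Pooling assumes that a unit of signal means the same amount of target everywhere. A hidden contributor inflates the amount, and a varying one inflates it unevenly. Our ELISA is the blot, PGE2 is the injected protein, and related lipids are the engulfed bacteria's share. Supernatant points could slide to the right, by different distances for each stimulus. We might conclude that natural PGE2 is less potent than synthetic, or that one stimulus releases an antagonist.

So settle the horizontal axis first. PGE2 ELISAs can give inflated values for activated macrophages, probably because the antibody binds other cyclooxygenase products. This has not held in every laboratory, so check paired aliquots from each treatment by liquid chromatography with tandem mass spectrometry. Add 2–3 ng/mL deuterated PGE2-d4 before extraction, and make sure PGD2 forms a separate peak. If the methods agree throughout, keep the ELISA values. Otherwise fit mass spectrometry concentrations, and never borrow one treatment's correction for another.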